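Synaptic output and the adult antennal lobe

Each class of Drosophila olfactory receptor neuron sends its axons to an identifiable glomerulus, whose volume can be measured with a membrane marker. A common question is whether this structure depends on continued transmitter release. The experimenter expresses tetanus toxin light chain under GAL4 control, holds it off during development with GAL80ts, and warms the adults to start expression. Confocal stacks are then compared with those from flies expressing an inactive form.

The warming step sets a dose, which should be as small as will block release. Although a week or more at 30°C gives strong expression, the light chain can injure even mature axons. Young adults are especially vulnerable, and damage rises with expression. A shrunken glomerulus is then ambiguous, because injury and silencing are both absent from the inactive control.

Begin instead with animals reared at 17°C and aged there for about eight days after eclosion. Induce at 27.5°C for about four days, fitting any odor exposure into that interval, and treat controls identically. Before measuring size, inspect axons blind for beading, fragmentation and loss. Damage calls for greater age, less warmth or less time. Verify the block separately, for instance by imaging odor responses in projection neurons.

These settings derive from limited observations in a single receptor class, so each new driver or insertion needs a pilot. They lessen injury without guaranteeing its absence, and the waiting period rules out studying plasticity restricted to the first days of adult life.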